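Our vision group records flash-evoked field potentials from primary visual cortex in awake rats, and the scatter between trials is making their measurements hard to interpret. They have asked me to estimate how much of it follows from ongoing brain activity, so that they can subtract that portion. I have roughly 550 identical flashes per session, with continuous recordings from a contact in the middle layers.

Most people would regress the response on onset level and the share of 1–50 Hz power lying at 1–5 Hz, then try a fancier model if the fit disappointed. But no model can retrieve what its inputs have thrown away. That narrow band is a legacy of anesthetized preparations, and changes in waking state extend to faster rhythms. In mouse whisker cortex, keeping it costs something like a third of the predictable variance. Here, any such loss would remain in the corrected data and be mistaken for noise.

So I'll let each session determine its numerator. After locking away 30% of flashes, I'll compute two-second prestimulus spectra and build a grid with bottom edges of 1, 2 and 4 Hz and top edges from 5 to 45 Hz. Each candidate ratio goes into a regression with level, and five-fold cross-validation decides among them.

I don't know whether rat visual cortex will favor the same broad bands. The locked trials will tell me. Before subtracting anything with a tuned band, I want it to outperform 1–5 Hz by more than two bootstrap standard errors, and I want shuffled trials to yield no prediction.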